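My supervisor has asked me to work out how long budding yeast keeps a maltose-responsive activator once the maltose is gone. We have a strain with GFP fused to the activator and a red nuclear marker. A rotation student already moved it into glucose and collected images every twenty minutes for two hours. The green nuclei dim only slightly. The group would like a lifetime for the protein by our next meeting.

I could fit a decay curve this afternoon, but it might describe the tag alone. GFP withstands proteases that can destroy its partner, so the activator could vanish with little loss of light. Freed GFP appears to stay in the nuclei of at least one filamentous fungus. In yeast I expect it to spread more readily, but I should check, and nuclear location alone won't tell me what size the glowing protein is.

I will start by testing N-terminal and C-terminal fusions for rescue of the deletion strain, because a badly placed tag can spoil both function and signal.

The real job is pairing every image with an anti-GFP Western blot. At each time I will photograph cells and freeze a pellet straight away, then lyse cold with protease inhibitors. Each lane gets around 20 µg, and the membrane must span the full fusion down to the 27 kDa position of GFP.

I need three controls. Untagged cells will expose background bands. A GFP-only strain, loaded very lightly, will mark the free tag, and its images will show whether GFP equilibrates across the nuclear envelope. A stable fusion handled identically will warn me if my extraction is causing damage.

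Using unsaturated exposures, I will track the full-length band normalized to loading, along with intact fraction = full-length signal / sum of GFP-specific bands. If the fraction remains high, fluorescence is usable. Otherwise abundance comes from the full-length band, and any specifically nuclear figure requires blotting isolated nuclei.

For turnover, I will stop translation with cycloheximide, initially about 50 µM, and ask whether the band disappears faster than the glow. Target transcripts provide a cross-check. Recently made GFP takes about half an hour to mature, so freshly induced samples may read too low.

At the meeting I will report persistent fluorescence, with the activator's amount and lifetime still unknown.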